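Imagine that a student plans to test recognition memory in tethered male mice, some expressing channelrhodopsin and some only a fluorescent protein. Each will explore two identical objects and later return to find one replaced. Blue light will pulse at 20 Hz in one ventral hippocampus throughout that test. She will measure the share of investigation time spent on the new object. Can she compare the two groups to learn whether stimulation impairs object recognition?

Yes, she can. You may remember that opsin-free mice drop to chance when such light spans the delay and test of a repeat Y-maze session. But her mice are choosing between objects, and novel-object recognition remains interpretable with that light on throughout the test.

She should illuminate both groups alike, confirm as always that her controls favor the new object, and compare their scores with the opsin group's. The answer will concern memory for objects rather than places, which is just what she asked. She should run it as planned.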